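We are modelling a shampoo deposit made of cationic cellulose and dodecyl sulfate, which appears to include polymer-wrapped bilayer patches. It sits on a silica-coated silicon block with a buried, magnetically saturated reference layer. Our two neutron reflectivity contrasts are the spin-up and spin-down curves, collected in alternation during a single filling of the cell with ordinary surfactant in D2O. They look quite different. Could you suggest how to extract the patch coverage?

Fit both curves together with a single coverage. Patch coverage can differ between contrasts when those contrasts are made by changing the isotopes in the surfactant or water, which may alter assembly. Yours come from flipping the neutron spin over one sample in one liquid, so both see the same deposit.

Give the reference layer a scattering length density equal to its nuclear value plus the magnetic contribution for one spin, and minus that contribution for the other. This accounts for the different appearance of the curves. For each deposit layer, add up the component scattering length densities weighted by volume fraction, allowing for proton exchange on the cellulose.

Use identical thicknesses, roughnesses and surfactant and polymer fractions for both spins. Correct for polarisation efficiency, refine simultaneously and examine both sets of residuals. If they disagree, revisit the magnetic layer and the polarisation correction. Estimate coverage from the chain volume fraction in the bilayer core, and state it with its uncertainty and the isotopic composition you measured.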